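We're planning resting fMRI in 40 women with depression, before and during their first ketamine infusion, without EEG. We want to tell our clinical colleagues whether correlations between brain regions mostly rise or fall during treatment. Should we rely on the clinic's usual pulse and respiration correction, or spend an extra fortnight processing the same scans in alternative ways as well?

Take the fortnight. In healthy men starting ketamine during EEG/fMRI, physiological correction gives mostly rises, while independent component analysis (ICA) denoising gives mostly falls. For your patients, treat that as a risk to check.

Run your correction alone, then with ICA noise regressors, then with the same number of surrogates, phase-randomised until each correlates below 0.1 with its original. The surrogates test whether merely adding regressors shifts the balance.

If all three point one way, tell your colleagues so. If they split, show every result and explain that processing determines the direction.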